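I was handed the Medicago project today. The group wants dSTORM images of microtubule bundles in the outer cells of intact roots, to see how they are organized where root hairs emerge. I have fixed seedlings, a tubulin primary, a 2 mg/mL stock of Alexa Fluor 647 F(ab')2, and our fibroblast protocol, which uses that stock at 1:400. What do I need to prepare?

That works out to 5 µg/mL, which worries me. With a wall in the way, I must illuminate deeper than TIRF, so surplus dye will add haze while crowded bundles blink on top of themselves. I'll keep the primary around 1 µg/mL and take the secondary down to 1:50,000, or 0.04 µg/mL. Experience elsewhere is mixed, and Medicago may differ, so I'll also try 0.02, 0.1 and 0.4 µg/mL. I want the best precision, counting background, that I can get before the filaments start breaking into dots.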